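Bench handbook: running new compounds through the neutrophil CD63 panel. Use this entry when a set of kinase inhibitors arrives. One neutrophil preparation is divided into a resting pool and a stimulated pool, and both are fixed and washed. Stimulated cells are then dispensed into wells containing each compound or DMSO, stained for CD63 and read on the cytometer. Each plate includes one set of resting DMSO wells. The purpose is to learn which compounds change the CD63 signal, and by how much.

Compare every compound directly with the plate's common controls. When inhibitors act on living neutrophils, they can alter resting CD63 and can suppress cargo release more than surface staining. Ranking secretion then takes a myeloperoxidase measurement and unstimulated wells for each treatment. In this procedure the cells are fixed before they meet any compound, so trafficking has already ended and neither complication can arise.

1. Mix each pool well and dispense equal cell numbers into triplicate wells. This gives all stimulated wells the same starting amount of surface antigen.

2. Add compounds at their working concentrations and match DMSO throughout, so that solvent effects are not attributed to a compound.

3. Stain without permeabilizing, using one antibody mix and one incubation time. Opening the cells would expose internal CD63 and change what is being measured.

4. Wash all wells alike and acquire them with the same settings. Gate on single neutrophils and record median intensity, which resists distortion by a few bright events.

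5. Confirm that the resting and stimulated DMSO wells are clearly separated. Their difference is the denominator, and a narrow one magnifies noise.

6. Calculate percent signal loss as 100 × (stimulated DMSO − compound well) / (stimulated DMSO − resting DMSO). A single resting value serves the whole plate because every test well came from the same fixed pool. A negative result means the signal increased.

7. Repeat any compound whose change exceeds the scatter among DMSO replicates, to rule out a pipetting error. If it increases the signal, include a well without antibody, since some inhibitors are fluorescent.

8. List the compounds by the size of their reproducible change, and record it as an effect on staining or detection. Fixed cells do not secrete, so there is no reason to collect supernatants for an enzyme assay.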